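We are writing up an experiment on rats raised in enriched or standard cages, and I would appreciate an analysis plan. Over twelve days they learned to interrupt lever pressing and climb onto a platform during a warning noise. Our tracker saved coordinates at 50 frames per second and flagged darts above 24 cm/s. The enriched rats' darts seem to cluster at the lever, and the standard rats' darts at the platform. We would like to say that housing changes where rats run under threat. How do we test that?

Both groups could be making the same trip. A rat that launches hard and coasts in exceeds your threshold near the lever, whereas one that gathers speed gradually exceeds it near the platform. A quarter-second dart at your threshold spans just 6 cm, so its location may reveal little about the journey. The priority is to restore the movement around it.

1. Join fragments of a single movement, using a gap of under 0.8 s to begin with. Calculate dart number, duration and speed before adding any track.

2. Cut out each path from onset − w to offset + w, with w = 1 s, or 50 of your frames. Draw the portions before, during and after the dart in separate colors.

3. Assign lever, platform, both or neither to the dart alone, and again to the full path. Single-zone labels can include neutral floor. Note which zone came first if you intend to claim flight toward safety.

4. For each window, fit the multilevel multinomial model log[P(category)/P(neither)] = housing × day + rat-specific intercept and day slope. Contrast the groups on predicted probabilities, as a rare reference category can make coefficients deceptive.

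5. Test the window, because the evidence for exactly one second is limited. Find when speed around darts settles to baseline, confirm this on video, and repeat with w halved and doubled. Mark windows containing a shock or another dart.

6. Sample non-dart windows of equal length from the same rat, cue period and starting zone. These show how often extra time alone brings in a second zone.

7. Confirm that both groups had the same chamber and platform dimensions, then present both analyses.

If the groups still differ on the full paths, you have support for different routes. If both mostly travel from lever to platform, describe your pattern as a difference in where along that route they run fast.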